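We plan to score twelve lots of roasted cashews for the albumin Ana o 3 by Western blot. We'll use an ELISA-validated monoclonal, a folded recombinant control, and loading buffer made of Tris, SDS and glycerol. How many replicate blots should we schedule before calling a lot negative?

Your negatives will depend on a single binding site, checked on a substitute for the real material. If the real form escapes recognition, every repeat shares the error. Antithrombin staining has this weakness: it sees only some 3-O-sulfated sugar motifs, so cells retaining others look empty. Your cashew lots could likewise be reproducibly and falsely negative.

In roasted peanuts, monoclonal 1C4 can miss unreduced Ara h 2 while detecting unreduced recombinant, for reasons unknown. Your antibody may differ, but neither ELISA nor your control settles that. Schedule a pilot first. Run 2 µg of natural Ana o 3 from roasted cashews with and without 75 mM DTT, heated for 10 minutes at 95 °C, with a Coomassie duplicate. Then replicate independent extractions under whichever condition detects it.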